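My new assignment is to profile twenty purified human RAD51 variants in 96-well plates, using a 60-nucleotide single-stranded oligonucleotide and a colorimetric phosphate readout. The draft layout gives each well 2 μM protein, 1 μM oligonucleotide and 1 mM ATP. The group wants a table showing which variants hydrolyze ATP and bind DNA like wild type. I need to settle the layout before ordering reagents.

First I should convert the units. A 60-mer at 1 μM is 60 μM nucleotides, or 30 per protomer. On long circular ssDNA in 1 mM magnesium, excess DNA depresses wild-type activity, and a variant with nearly twofold lower turnover can pass as normal. I don't know whether a short oligonucleotide does that, but I need to find out before filling plates.

My default will be 3 nucleotides per protomer, which means 0.1 μM of this 60-mer.

The check needs oligonucleotide at 0, 0.05, 0.1, 0.2 and 1 μM, giving 0, 1.5, 3, 6 and 30 nucleotides per protomer. Protein stays at 2 μM and ATP at 1 mM. I will prepare dilutions so that all wells receive one small, fixed volume of DNA storage buffer, put wild type on every plate, and take several time points for initial rates. If the curves are still heading upward, I will add higher concentrations.

Should wild type turn downward, or a variant draw closer to it, I will compare at the concentration where wild type is most active. Should wild type flatten while the separation holds, excess DNA is fine over that range. That verdict would cover only the variant tested, so I cannot clear all twenty with one.

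At the chosen ratio, I will then vary ATP and fit Michaelis–Menten curves, dividing Vmax by 2 μM for turnover.

I cannot fill in the binding column from peak positions, which might overlook a moderate loss of affinity. That column needs gel shifts, scored by the protein required to form complexes, since a more negatively charged variant may bind while barely moving the band. Any statement about strand exchange would take another assay.

I am replacing the single DNA condition with the five-point series and making 0.1 μM oligonucleotide the provisional comparison point.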